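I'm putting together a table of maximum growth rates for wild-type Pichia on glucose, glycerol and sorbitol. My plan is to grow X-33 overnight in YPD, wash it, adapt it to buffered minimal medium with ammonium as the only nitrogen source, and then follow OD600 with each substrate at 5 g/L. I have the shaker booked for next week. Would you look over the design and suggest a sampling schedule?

Hourly sampling will do, but the strain and medium matter more. X-33 is only nominally wild type. It has a faulty His4 (C557G) and upwards of 70 additional mutations from its parent, GS115. In your medium, slow histidine synthesis could hold down the rates and mask differences between substrates.

First, order Y-11430 (CBS7435) for any column headed "wild type".

Second, wherever you use X-33, include filter-sterilized L-histidine in the adaptation culture as well as the measured one. Do not count on carryover from YPD. Begin with 40 mg/L, which should cover the biomass from 5 g/L glucose.

Third, set up replicate flasks at 0, 40 and 80 mg/L for every substrate. The effect has not been well quantified and may differ among them. Obtain µ by regressing ln(OD) on time within the exponential window, and raise the dose until doubling it makes no difference.

Finally, tabulate each plateau rate with its strain and dose. The quantity 1 − µ(without)/µ(with) tells you what fraction your original design would have missed.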